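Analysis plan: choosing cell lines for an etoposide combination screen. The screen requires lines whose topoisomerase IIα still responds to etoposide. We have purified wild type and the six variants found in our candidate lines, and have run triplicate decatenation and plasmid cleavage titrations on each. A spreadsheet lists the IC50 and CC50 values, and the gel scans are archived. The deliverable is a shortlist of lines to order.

First, recover from the scans how much DNA each enzyme breaks at saturating etoposide. The spreadsheet cannot support a shortlist, because CC50 is relative to each enzyme's own maximum. A variant that traps very few complexes can have a low CC50 and a normal IC50.

Confirm matched enzyme and DNA concentrations and comparable drug-free activity. Express linear plasmid as a percentage of input DNA, without rescaling, and fit:

cleavage = baseline + A × c^h / (CC50^h + c^h)

Here c is drug concentration, h is the Hill slope, baseline is that enzyme's drug-free cleavage, and A is net maximal cleavage. Calculate A(variant)/A(wild type), with uncertainty from the replicates, and distrust CC50 wherever A is small.

Shortlist lines only when both plateau and potency are preserved. Exclude those with a markedly lower plateau or higher CC50. No cutoff is validated, so label modest losses as partial responses. Variants without recoverable plateaus remain undetermined.

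The supporting evidence comes from a few bacterial enzymes, so check our calls in otherwise identical cells, remembering that topoisomerase IIβ could mask resistance.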